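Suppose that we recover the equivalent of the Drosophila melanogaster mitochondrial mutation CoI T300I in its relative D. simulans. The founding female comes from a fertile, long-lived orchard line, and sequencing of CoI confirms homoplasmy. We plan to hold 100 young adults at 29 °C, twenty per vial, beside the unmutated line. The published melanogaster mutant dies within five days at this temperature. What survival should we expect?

The tempting prediction carries an effect from one genome to another on the strength of a single shared site. Yet proteins work in assemblies, and a substitution can be ruinous beside one version of a partner and tolerated beside another. Both versions may function perfectly until the substitution arrives.

The orchard female contributes all three mitochondrially encoded subunits of cytochrome oxidase, and we have read only one. Her descendants might survive well, tempting us to announce a species difference that really reflects one maternal lineage.

No survival figure is justified yet. Even within melanogaster, T300I is lethal only in a suitable haplotype: it kills with leucine at CoIII residue 109, but lifespan is essentially normal with proline, the majority form. Sequence the simulans line's whole mitochondrial coding region and align it with the original mutant's. Proline at the corresponding position would suggest survival, and leucine would make early death more plausible. Neither is a guarantee in another species. If the aim is to reproduce lethality, seek the closest maternal donor carrying leucine and make the mutation there. Confirm both sites, then test a few vials against that donor at 29 °C before committing to a prediction.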